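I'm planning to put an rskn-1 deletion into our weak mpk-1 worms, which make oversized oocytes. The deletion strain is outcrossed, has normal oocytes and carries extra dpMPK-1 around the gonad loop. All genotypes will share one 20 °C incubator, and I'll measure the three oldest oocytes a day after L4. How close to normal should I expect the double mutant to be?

Best answer: People will ask about temperature differences between strains, but your shared incubator covers that. I'd look at the jump from a molecule being switched on to its work getting done. When several things must happen in succession, evidence of the first tends to overcount the last. Pathologists meet this in MYC-driven mouse prostate lesions, where the muscle coat vanishes before invasion and so makes contained growths look invasive.

Your dpMPK-1 is like that missing coat: a real change that needn't bring the expected consequence. Treating it as spare signalling capacity leads you to predict rescue, and you might discard a correct double mutant for looking worse.

Worse is what you should expect. Loss of rskn-1 enhances the large oocytes of weak mpk-1 at 20 °C and suppresses the small oocytes of activated let-60 Ras at 25 °C. RSKN-1 might both relay the signal and feed back on it, though that's unproven. Loop staining doesn't establish increased output, and the activation associated with small oocytes comes in early pachytene.

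Score those regions separately, add the let-60 cross, and measure every genotype at both temperatures. If you try lip-1 as an alternative rescuer, check its regional staining and oocyte size yourself, because labs disagree on whether losing it raises or lowers signalling.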